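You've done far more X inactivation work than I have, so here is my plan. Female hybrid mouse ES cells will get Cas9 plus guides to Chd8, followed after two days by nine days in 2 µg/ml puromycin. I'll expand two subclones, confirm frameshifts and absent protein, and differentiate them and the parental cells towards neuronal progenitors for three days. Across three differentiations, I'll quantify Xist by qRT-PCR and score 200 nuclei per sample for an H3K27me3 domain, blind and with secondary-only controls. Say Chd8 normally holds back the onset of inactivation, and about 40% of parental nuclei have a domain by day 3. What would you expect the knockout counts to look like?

Let's follow what the knockouts experience that the parents don't. Nine days of puromycin favours cells that have integrated the construct, so Cas9 may persist. However, the drug's effect on translation will be gone after expansion, and an insertion or off-target cut is unlikely to shift inactivation the same way in two independent clones.

Picking colonies could also fix an existing peculiarity, especially loss of one X. That would matter greatly, since XO cells form no domain. Hybrid lines tend to keep both Xs comparatively well, though, and we can check cheaply with strain-specific SNPs and DNA FISH. Nothing here suggests prolonged culture, and X loss would lower the count, so it could not mimic the predicted increase. Smaller clonal differences in differentiation speed would have to be substantial and shared by both clones to mislead us.

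We should therefore expect both knockouts to exceed the parental 80 or so positive nuclei out of 200. A rough guess is 110 to 140, or 55 to 70%, depending on how strong a brake Chd8 is, with higher Xist alongside. Starting from 40% leaves ample room to see that rise, and the gap should narrow later as the parental cells catch up.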